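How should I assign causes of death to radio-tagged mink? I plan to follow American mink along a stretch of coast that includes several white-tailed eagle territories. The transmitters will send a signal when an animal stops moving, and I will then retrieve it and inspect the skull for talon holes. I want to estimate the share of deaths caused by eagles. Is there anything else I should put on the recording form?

Add the mouth, neck and shoulders. In captive Arctic foxes, some golden eagle kills have punctures over the back of the neck and shoulders with none in the skull, and some have feathers in the mouth even after heavy feeding. Whether mink taken by white-tailed eagles look similar has not been established, but it is a good reason to check before trusting a count based on skulls.

Respond to signals promptly, and photograph tracks before touching anything. Note the jaw position, open the mouth, and keep any feathers in their own labelled bag for identification. Examine the skull, then peel back the skin of the neck and shoulders and record punctures and damage around them.

Feathers cannot name the killer even in foxes, and mink eat birds themselves. To learn their worth, you would need mink independently known to have been killed by eagles and others that eagles only scavenged. Eagle feathers confined to the kills would count as supporting evidence.

For this season, use feathers to prompt follow-up, assign causes from wounds, tracks and any images, and report undetermined deaths beside your estimate.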